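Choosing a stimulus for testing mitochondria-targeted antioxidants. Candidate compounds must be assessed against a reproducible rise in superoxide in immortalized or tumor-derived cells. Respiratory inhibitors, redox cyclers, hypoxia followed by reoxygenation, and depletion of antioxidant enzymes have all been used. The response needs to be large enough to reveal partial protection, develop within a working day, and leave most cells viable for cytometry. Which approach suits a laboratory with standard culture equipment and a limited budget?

Antimycin A is the best starting choice. It is inexpensive, needs no special equipment, and by blocking complex III usually raises MitoSOX fluorescence severalfold within an hour while most cells remain viable.

Prepare a 10 mM stock in ethanol or DMSO and freeze single-use aliquots at −20°C. Titrate 0.5 to 10 µM for 30 to 60 minutes, and choose the lowest dose giving a reproducible rise of about threefold or more with viability above 85%. An overwhelming stimulus can hide partial protection.

Pretreat with candidates for an hour, load 1 to 2.5 µM MitoSOX for 20 minutes at 37°C, wash, and add antimycin with the candidates still present. The order matters because antimycin lowers the membrane potential that drives uptake of the dye and most targeted antioxidants. Read live singlet medians at a fixed interval, using a far-red viability dye. Include vehicle, unstained and compound-only samples, with 10 to 100 µM MitoTEMPO as a reference.

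Rotenone, at around 0.5 to 2 µM, is the best inexpensive second stimulus. Its response is often smaller, but it releases superoxide into the matrix, whereas antimycin releases it on both sides of the inner membrane. MitoParaquat costs more but is preferable when matrix superoxide is needed without direct respiratory inhibition. Menadione at 10 to 50 µM is a useful fallback for poorly responding lines, although it also generates oxidants outside mitochondria and depletes glutathione.

If a glycolytic tumor line barely responds to the inhibitors, glucose may be blunting the rise, so try antimycin plus 0.5 µM rotenone in glucose-free medium for 4 to 6 hours before staining. This does not hold everywhere, so compare vehicle and inhibitors with and without glucose, and shorten the treatment if viability falls.

Hypoxia followed by reoxygenation is worthwhile mainly for ischemia questions, since it needs oxygen control and gives variable, transient responses. SOD2 depletion takes days and is better reserved for mechanistic follow-up.

The main screening trap is that lipophilic cations can depolarize mitochondria and reduce dye uptake, which looks like protection. Check hits with about 20 nM TMRM, compare them with the targeting group lacking its antioxidant portion, and confirm them against a second stimulus.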